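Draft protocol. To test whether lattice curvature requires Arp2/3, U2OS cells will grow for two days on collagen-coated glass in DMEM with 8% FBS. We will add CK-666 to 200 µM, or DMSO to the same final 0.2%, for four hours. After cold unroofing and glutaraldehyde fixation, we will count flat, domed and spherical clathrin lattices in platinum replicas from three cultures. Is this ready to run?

Comments. Solvent effects on the membrane are the obvious concern, but both groups receive equal DMSO. The weaker point is that nothing confirms that the disabled component has stopped working. When a function is merely reduced, what remains can support a nearly normal outcome. In bacteria, the customary mutation of a stress-signal binding site on RNA polymerase makes that site look minor in surviving DNA damage, possibly because it still binds some signal.

Here the drug could be our incomplete mutation, and we would read a slight change in curvature as a slight role for Arp2/3. Indeed, CK-666 leaves branched actin abundant when the medium contains 2–10% serum, as ours does. The evidence is qualitative and the explanation uncertain, but the draft needs these changes.

1. Move attached cells into DMEM with 0.1% FBS for about 18 hours.
2. Treat with 200 µM CK-666 for four hours at 37°C in L-15 with 0.1% FBS, without added CO₂.
3. Measure the effect against DMSO controls in identical media. Keep another group in full serum to show what starvation does alone.
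4. Before counting shapes, score the fraction of lattices touching branched actin in every group. If networks remain common with the drug, treat a negative result as inconclusive.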